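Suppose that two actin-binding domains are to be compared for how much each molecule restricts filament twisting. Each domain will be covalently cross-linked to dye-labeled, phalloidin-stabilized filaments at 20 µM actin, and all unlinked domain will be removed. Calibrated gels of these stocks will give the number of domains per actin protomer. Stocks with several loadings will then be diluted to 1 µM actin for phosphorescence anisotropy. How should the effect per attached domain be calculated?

The customary approach is to determine binding in a concentrated sample and carry the result over to the dilute one. Its weakness is that, for a reversibly bound protein, occupancy must be predicted from constants that may not hold in the second sample. One short fragment of cardiac myosin-binding protein C, for example, occupies dilute, labeled, stabilized filaments at only about half the level expected from more concentrated, untreated ones. The reason is unknown, and proteins that are free to come and go should have their binding measured under the conditions of the functional assay.

These domains, however, are covalently attached, and no free domain remains. Dilution lowers the concentrations of domain and actin by the same factor and leaves their ratio unchanged. Whatever disturbs the prediction of a binding equilibrium, no such equilibrium sets the loading here. The calculation therefore goes ahead in the ordinary way.

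1. From the calibrated gel of each stock, divide the moles of attached domain by the total moles of actin. Call this occupancy ν.

2. Dilute each stock to 1 µM actin and record its anisotropy, r, keeping the buffer and temperature the same throughout.

3. Record the baseline, r₀, from filaments taken through the same treatment without any domain, so that an effect of the treatment on actin is not credited to the protein.

4. Plot r − r₀ against ν for each domain.

5. Take the initial slope of each plot as the effect per attached molecule. Where the plots curve, compare the responses at equal ν.

The result describes the domains in their cross-linked state and should be reported that way. There is no need for a second binding series at 1 µM actin. Use the ratios from the concentrated stocks as the occupancies of the diluted samples.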